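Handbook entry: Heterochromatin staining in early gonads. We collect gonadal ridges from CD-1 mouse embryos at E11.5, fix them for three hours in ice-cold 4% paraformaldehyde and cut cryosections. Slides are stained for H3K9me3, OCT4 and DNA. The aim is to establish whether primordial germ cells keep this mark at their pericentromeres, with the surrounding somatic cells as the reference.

Usually, one stains directly and trusts bright somatic nuclei as the control. However, germ cells can look falsely negative while their neighbours stain normally.

1. Thaw the slides and wash in PBS to remove embedding medium.
2. **Post-fix for 30 minutes at 37 °C**, reasonably in 4% paraformaldehyde, because extra fixation preserves the germ cell signal. Ten minutes at room temperature is insufficient.
3. Rinse, block and stain. Skip heat retrieval, which cryosections do not need.
4. Confirm differences in nuclear spreads from fresh gonads, which stain more consistently. Report loss only if both preparations agree.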